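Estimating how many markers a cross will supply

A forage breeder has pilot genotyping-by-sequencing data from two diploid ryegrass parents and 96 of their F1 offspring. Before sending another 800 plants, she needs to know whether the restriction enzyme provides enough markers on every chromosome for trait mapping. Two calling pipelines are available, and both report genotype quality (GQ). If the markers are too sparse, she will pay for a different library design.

Most people would count the SNPs passing a stringent GQ threshold, perhaps after confirming that the pipelines agree at shared segregating markers. This can badly overstate the supply. A handful of false heterozygotes makes a monomorphic site look like a SNP, and a caller can produce thousands of such sites while performing well at real ones. The estimate must begin with a classification of everything each pipeline reports.

First, discard unrelated or poorly sequenced plants, repetitive regions and sites fixed for the alternative allele. Apply a GQ threshold and retain sites called in roughly 80% of plants or more.

Second, with n plants called, obtain Ho = heterozygotes/n and MAF = minor allele copies/(2n). These identify the cross type more safely than two fallible parental calls.

Third, set apart sites with Ho below 0.2. They indicate AA×AA, supply no markers, and are the main source of inflation. Every call bearing the minor allele is an error.

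Fourth, score the remainder. Sites with Ho from 0.2 to 0.8 are mappable. Those with MAF up to 0.37 are AA×Aa, where minor homozygotes and inconsistent parents are errors. The others are Aa×Aa, where homozygous parents are errors. Above Ho 0.8, the cross is AA×aa, and homozygous offspring and heterozygous parents are errors. False heterozygous offspring at mappable sites escape these tests.

Fifth, repeat across thresholds. Graph monomorphic and mappable errors separately against mappable calls, and AA×aa errors against AA×aa calls. Select the pipeline and threshold by comparing errors at equal yield.

Sixth, keep sites with consistent parents and Ho near 0.4–0.6, allowing more latitude in a small pilot. Verify that Ho before this filter clustered near 0, 0.5 and 1, that mappable MAF peaks near 0.25 and 0.5, and that linkage groups correspond to the seven chromosomes.

The number and spacing of these retained sites should decide whether the enzyme is adequate.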